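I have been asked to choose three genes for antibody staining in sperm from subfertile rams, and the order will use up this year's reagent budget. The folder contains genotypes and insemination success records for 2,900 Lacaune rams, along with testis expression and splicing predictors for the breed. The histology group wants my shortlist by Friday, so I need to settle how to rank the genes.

These records come from a closed breed, where shared ancestors produce homozygotes, and an allele that shifts splicing per copy may impair fertility only in them. Ranking on additive statistics could therefore waste our antibodies. I will also scan with codings 1/0/0 and 0/0/1, keeping each variant's smaller P value and flipping the sign for 1/0/0. Where recessive peaks are stronger, those unthresholded statistics go into S-PrediXcan and colocalization, because dosage weights still track the same haplotype. This approximation is thinly tested, so I will check off-peak inflation and shortlist only colocalized genes.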